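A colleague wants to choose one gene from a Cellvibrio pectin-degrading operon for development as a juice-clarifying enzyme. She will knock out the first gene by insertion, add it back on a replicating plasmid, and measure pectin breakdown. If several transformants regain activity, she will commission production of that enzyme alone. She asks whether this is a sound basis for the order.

A plasmid carrying one gene can also revive a downstream protein lost through a polar insertion, and unanimous transformants offer no protection. The established example is Cel48F in a Clostridium cellulolyticum cipC mutant. If Cellvibrio behaves likewise, she could order the wrong enzyme.

She should immunoblot downstream products in her wild-type, mutant, vector-only and complemented assay cultures, equally loaded with supernatant included. If sensitive blots show them still missing after rescue, her choice is supported. If they return, she should hold the order until independent evidence, such as an equally polar allele preserving the enzyme's function, backs it.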